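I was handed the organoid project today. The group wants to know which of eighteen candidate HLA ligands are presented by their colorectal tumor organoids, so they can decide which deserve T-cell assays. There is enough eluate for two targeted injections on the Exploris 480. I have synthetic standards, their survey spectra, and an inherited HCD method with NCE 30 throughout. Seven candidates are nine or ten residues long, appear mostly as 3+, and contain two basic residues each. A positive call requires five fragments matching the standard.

The shortlist will only be as good as my negative calls. If I shatter a scarce ligand's useful fragments, we will drop a real target. So collision energy comes before any eluate.

I'll count Arg, Lys and His anywhere in each peptide, leaving out the N-terminal amine. Those seven carry more charges than basic residues, so they go first. I'll keep their intense 3+ ions, but the surplus proton probably makes them very easy to cleave.

My instinct is to ease down to 22, since I need five fragments. That is probably still too high. Five can be plentiful in the mid-teens, so my guess is 16, against 26 to 30 for their 2+ forms. I won't chase precursor depletion at the cost of long fragments. Evidence for the size of that gap is slim, and the other candidates might benefit too, so I'll measure all eighteen.

First, I'll pool the standards so that no precursors share an isolation window, and infuse them. Each charge state gets NCE 4 through 42 in increments of 2, with five scans apiece in randomized order. Beginning at 20 could hide the peak altogether.

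Next, I'll throw out precursor-derived ions and anything under three residues, average the replicates, and rank the fragments at each energy. The winning energy gives the highest absolute intensity at rank five, and I want to see a decline on each side.

Then I'll divide that intensity by the rank-five intensity at 30. A ratio of 1.5 or more, with p below 0.05 in a one-sided Welch's test, counts as a clear gain.

Finally, I'll check the dominant charges by LC-MS and collect reference spectra at the selected energies. After a clean blank, I can inject the eluate with those settings and build the shortlist, reporting the missing candidates as not detected.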